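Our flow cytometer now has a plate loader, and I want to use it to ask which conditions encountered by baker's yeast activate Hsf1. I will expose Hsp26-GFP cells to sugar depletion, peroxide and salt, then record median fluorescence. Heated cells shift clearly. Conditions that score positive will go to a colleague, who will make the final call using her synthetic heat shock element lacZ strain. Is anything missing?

Her strain needs to see every condition from the start. Hsp26-GFP can register starvation while overlooking peroxide, and synthetic lacZ reporters can do the opposite, even when both pass a heat test. Your two filters could therefore eliminate both responses.

Run dose and time series with each reporter, subtract background, and calculate treated over mock. Assign each condition whichever reporter responds reproducibly. One is enough to nominate a hit, which you then test by mutating that promoter's heat shock elements. Evidence across labs is mixed, so establish the pattern on your own instruments.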